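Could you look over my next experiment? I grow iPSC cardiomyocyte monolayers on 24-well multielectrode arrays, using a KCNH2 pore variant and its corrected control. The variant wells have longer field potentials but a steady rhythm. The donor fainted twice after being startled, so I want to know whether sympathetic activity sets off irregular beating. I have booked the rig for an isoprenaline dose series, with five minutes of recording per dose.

Fuse sympathetic organoids carrying the variant to your monolayers, and stimulate those neurons. KCNH2 variants can make the neurons themselves hyperactive, which isoprenaline bypasses. Your dose series could steady the rhythm of muscle that its nerves would destabilize.

Add day-40 organoids positive for PHOX2B, TH and DBH, and allow about six weeks of coculture. Prepare all-corrected wells, all-variant wells, and corrected muscle with variant neurons to isolate the neuronal contribution.

Record a baseline, add 100 nM atropine to block cholinergic input, then add 30 µM nicotine while recording. Analyze the first 30 seconds, because five minutes could dilute a brief response. Compare the standard deviation of interbeat intervals with baseline and across genotypes, checking traces for extra beats. Run isoprenaline separately. Irregularity that survives 1 µM propranolol can still be neuronal.

The evidence is limited to a few variants in muscle rings, so verify coupling on your arrays: corrected cocultures should accelerate with nicotine, and propranolol should reverse this. Challenge neuron-free variant wells to exclude direct nicotine effects.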